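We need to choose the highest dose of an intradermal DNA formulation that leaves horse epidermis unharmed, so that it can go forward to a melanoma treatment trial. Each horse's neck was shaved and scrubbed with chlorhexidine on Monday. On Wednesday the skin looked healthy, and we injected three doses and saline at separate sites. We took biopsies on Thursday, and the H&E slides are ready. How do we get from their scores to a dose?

Start with what produces the injury on a slide. As rough bookkeeping:

Treated site = baseline + preparation + injection + formulation.

Reading a dose directly from the slides assumes that the preparation term has fallen to zero. But shaved and scrubbed horse skin can carry microscopic ulcers three days later while looking healthy. Expect focal ulcers even at saline sites, with mainly lymphocytic perivascular dermatitis, macrophages beneath the ulcers and variable neutrophils.

Subtraction seems to solve this:

Treated site − saline site = formulation effect.

However, epidermis that is already lost cannot show further injury. A difference of zero could mean either a harmless dose or a masked effect. The procedure follows from this.

1. Isolate the terms. Compare untouched with prepared, uninjected skin to see preparation injury, and the latter with saline sites to see injection injury. Match timing and local anaesthetic. Include horses given only vehicle, since systemic responses can raise counts at saline sites. Collect missing controls in a further run.

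2. Score epidermis, papillary dermis and reticular dermis separately and blind. Blame a dose only for ulceration beyond background.

3. Add counts, since H&E scores may miss differences. Stain for calprotectin, average positive myeloid cells over five random fields per dermal layer, and subtract the same horse's saline mean. Exclude epidermis and hair sheaths, which also stain. The reticular dermis is likely to separate sites best.

4. If controls are ulcerated, do not declare any dose safe for the epidermis because it matches them. Shrink the preparation term by repeating the candidate doses on gently clipped skin, shaving only immediately before biopsy, when inflammation has little time to develop.

That remedy is untested, and ulcer frequency and healing time are unknown, so take pilot biopsies first. Choose the dose once you can compare it against controls with intact epidermis.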